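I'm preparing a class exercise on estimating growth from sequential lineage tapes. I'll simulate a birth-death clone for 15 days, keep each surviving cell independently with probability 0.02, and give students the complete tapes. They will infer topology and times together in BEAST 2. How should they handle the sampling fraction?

Best answer. Supplying a value raises the question of whether it is true, because fitted quantities compensate for false ones. In brain imaging, omitting confidence effectively sets its influence to zero and can inflate the activity credited to an option's value.

With real tapes, freezing and re-dating a UPGMA topology can more than double inferred growth. Imposing a counted sampling fraction can bias it too, possibly because capture and filtering are uneven, so one normally estimates that fraction and checks the implied population.

Both problems need a mistaken constraint, and you have none. Your trees can change, and your simulator samples exactly as the model assumes. Have students fix the fraction at 0.02, set the origin to 15 days and report birth minus death rate with its interval.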